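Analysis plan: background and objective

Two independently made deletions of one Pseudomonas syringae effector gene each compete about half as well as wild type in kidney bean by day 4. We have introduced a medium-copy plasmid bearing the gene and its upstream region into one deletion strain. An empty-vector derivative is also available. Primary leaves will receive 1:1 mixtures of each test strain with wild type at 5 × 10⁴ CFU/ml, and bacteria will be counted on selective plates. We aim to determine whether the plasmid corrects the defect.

A verdict reached on day 4 could label a functional construct a failure, because plasmid rescue may not emerge until well into the population plateau. Our primary endpoint will therefore be day 14, with days 4 and 7 secondary. As this timing has limited support, we will check it against a wild-type growth curve before starting.

Every mixture will be sampled on all three days, with four plants per harvest in each of three experiments. The response will be log CI, where CI is the recovered test/wild-type ratio divided by the inoculated ratio.

Provided the mutant remains attenuated that day, we will classify the complemented CI as follows, giving 95% confidence intervals:

- A value not significantly above the mutant's shows no detectable rescue.
- A value above the mutant's but below 1 shows partial rescue.
- A value above the mutant's and indistinguishable from 1 is consistent with full rescue.

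Early negatives will not override the primary result. We will judge the validity of late samples from measured plasmid retention and the empty-vector control. Failure on day 14 will prompt tests of the construct's cost to wild type in leaves and rich medium.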